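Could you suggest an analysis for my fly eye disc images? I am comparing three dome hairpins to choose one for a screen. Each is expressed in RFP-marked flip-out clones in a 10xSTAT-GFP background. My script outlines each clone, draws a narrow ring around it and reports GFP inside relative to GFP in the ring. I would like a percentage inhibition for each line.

Your reference ring lies exactly where ligand leaving a clone would arrive. In wing discs, dome knockdown raises Unpaired production and overstimulates nearby cells. If eye discs do likewise, your ratios will overstate inhibition. That needs checking, so probe upd transcripts in the clones. Divide clone and ring GFP separately by GFP at matching positions in discs with hairpin-free clones, imaged identically. If upd rises and the rings are brighter than normal, drop the ring baseline. Where the screen needs undisturbed neighbours, try dominant-negative Dome, which traps the ligand.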